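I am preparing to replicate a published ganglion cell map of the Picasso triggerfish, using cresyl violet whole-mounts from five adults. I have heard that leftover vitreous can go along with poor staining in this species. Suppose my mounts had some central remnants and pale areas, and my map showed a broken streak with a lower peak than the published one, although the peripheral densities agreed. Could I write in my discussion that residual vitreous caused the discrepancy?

Not on that evidence alone. Vitreous can be hardest to remove along this fish's central meridian, and mounts with remnants can be too pale for dependable counts. You could fairly call the remnants the likely cause of the pallor. Blaming them for the broken streak and low peak goes further, since a grid that skips a narrow peak, or undercounting where cells crowd together, could also leave the periphery looking right.

What you can state outright is that missed cells lower apparent density, by an amount the counts do not reveal. Acuity is proportional to the square root of peak density, so seeing only half the cells gives about 70% of the proper estimate.

Here is how to get a firmer answer.

1. Draw the remnants on an outline of each retina. Before any counting, compare the stain along the meridian and at the expected peak with the periphery, and exclude pale areas as missing data.
2. Begin by trying fresh retinas with more thorough central removal, keeping spares for the purpose.
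3. In a few fish, clear one retina especially thoroughly and dissect its partner as usual. Stain them together and count them blind on one grid. If faint, low-count patches coincide with remnants and are gone from the cleared side, you have grounds to name vitreous.
4. Count about 200 sites, aiming for a coefficient of error under 0.1. Revisit the peak at half the grid size and identify crowded cells carefully. Patches that keep appearing in clean, even mounts after this may be anatomical.
5. Check how the published map handled displaced amacrine cells and do the same. A 0.76 correction by itself takes about a quarter off the densities.

For the mounts you describe, write that central staining was inadequate, probably owing to residual vitreous, and base your replication on evenly stained retinas instead.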